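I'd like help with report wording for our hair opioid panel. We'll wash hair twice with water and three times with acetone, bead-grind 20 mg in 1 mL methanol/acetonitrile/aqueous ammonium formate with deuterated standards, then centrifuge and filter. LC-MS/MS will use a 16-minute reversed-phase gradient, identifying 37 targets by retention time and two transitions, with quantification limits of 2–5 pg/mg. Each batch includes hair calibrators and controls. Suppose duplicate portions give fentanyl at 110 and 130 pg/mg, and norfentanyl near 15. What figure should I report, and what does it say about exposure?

The duplicates average 120 pg/mg, each lying about 8% from the mean, which is reasonable for hair. Both analytes are comfortably above their quantification limits.

A hair component or another drug could mimic a target, but it would have to match the retention time and both transitions in the correct ratio, at over twenty times the quantification limit for fentanyl. A second interference would also have to mimic norfentanyl. With acceptable ion ratios and clean negative controls, this is implausible.

External contamination deserves consideration because washing cannot remove every deposit. However, five washes and norfentanyl at roughly 12% of the parent favour uptake and metabolism over surface contact alone.

Suitable wording would be: "Fentanyl was identified at 120 pg/mg (mean of 110 and 130), with its metabolite norfentanyl at approximately 15 pg/mg. These findings support fentanyl intake during the period represented by the hair tested, although an external contribution cannot be entirely excluded. They do not establish dose, frequency, exact timing, impairment, or whether the source was medical or illicit." The segment length should also be stated, with each centimetre of scalp hair representing roughly one month.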